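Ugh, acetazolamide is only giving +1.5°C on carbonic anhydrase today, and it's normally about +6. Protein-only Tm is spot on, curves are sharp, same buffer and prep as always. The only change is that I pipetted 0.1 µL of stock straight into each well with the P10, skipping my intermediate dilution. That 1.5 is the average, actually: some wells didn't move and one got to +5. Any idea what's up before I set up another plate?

It's almost certainly the 0.1 µL addition. That is below a P10's working range, which usually starts at 0.5 or 1 µL, and such a tiny droplet easily stays on the tip or well wall. Some wells got nothing and one got most of its dose, while your normal protein-only Tm says the protein is fine.

Go back to the intermediate dilution and add at least 1 to 2 µL. Diluting the stock 1:20 in assay buffer and adding 2 µL gives the same intended dose and DMSO, provided you take 1.9 µL out of the buffer volume. Make it fresh and check that it stays clear. For replicates, it's even easier to add acetazolamide to a small master mix and split that. Mix well, since DMSO stock sinks, then seal and spin.

Before committing a whole plate, run three wells this way beside three matched DMSO controls. You should see about +6°C again with tight replicates. If they agree but are still low, make fresh acetazolamide stock. Anything else dosed at 0.1 µL today needs repeating too, especially the apparent negatives.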